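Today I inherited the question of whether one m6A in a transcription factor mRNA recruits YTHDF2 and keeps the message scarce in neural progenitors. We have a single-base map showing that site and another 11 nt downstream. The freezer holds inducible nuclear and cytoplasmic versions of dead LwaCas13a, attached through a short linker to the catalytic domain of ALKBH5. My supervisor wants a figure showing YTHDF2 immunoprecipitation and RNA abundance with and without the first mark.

Everything in that figure depends on actually removing the mark, so guide position comes first. My instinct is to bind next door, since ALKBH5 prefers single-stranded substrate. But this short-linked domain appears to need the spacer on top of the adenosine, and a guide 3 nt clear of it may do nothing. I could then wrongly conclude that the mark doesn't matter. The long reach of full-length ALKBH5 on dCas13b tells me nothing about our protein.

First, I'll number the target as 0 and reverse-complement the 28 bases from −14 to +13, checking that they are unique. Nobody has established the best position within the spacer, so I'll also try −19 to +8 and −9 to +18. The overlap rule itself has thin support, and a flanking guide will both check it and serve as a probable negative.

Second, I'll use the cytoplasmic version. The nuclear one can demethylate without raising abundance, and I'm asking about cytoplasmic decay.

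Third, I'll induce for about 24 hours and run SELECT, the elongation and ligation qPCR assay. ΔCt is the target's Ct minus that of an unmethylated position on the same RNA. ΔΔCt is induced ΔCt minus uninduced ΔCt, and relative product is 2^(−ΔΔCt). A rise means less methylation, so I'll keep the guide giving the largest rise, expecting only partial removal. MeRIP would merge my two sites and could understate the change. The neighbour needs its own SELECT assay, because I can't assume it is spared.

Finally, I'll measure abundance and input-normalised YTHDF2 RIP with the chosen guide on the active editor, the same guide on the inactive H204A fusion, and a non-targeting control. My guide sits where the reader binds and could simply block it. Only the loss of binding beyond that seen with H204A can be credited to demethylation.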